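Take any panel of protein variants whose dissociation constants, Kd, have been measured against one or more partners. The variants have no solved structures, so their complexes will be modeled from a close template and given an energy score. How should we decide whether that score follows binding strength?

The customary test correlates affinity with scores from one model builder, which confounds the score with the builder.

Measurement gives ΔG = RT ln Kd. Calculation gives S(X), the score of coordinates X produced by builder B. Averaging n models gives [S(X₁) + … + S(Xₙ)]/n. Random scatter shrinks as n grows, but the expected value still depends on B. Any correlation therefore belongs to the pair. For VRC01 antibody variants on two related antigens, FoldX's correlation is roughly twice as high with Rosetta as with Modeller.

So vary B alone. For at least 50 variants spanning the affinities, average ten identically prepared models from each of two builders, or twenty if correlation keeps rising. Correlate with ΔG within each partner, since offsets distort pooling. Bootstrap over variants for an interval on the builders' difference, and confirm any clear winner on held-out variants.

*Can I count on a second builder, and what if it doesn't help?*

A gain beyond those VRC01 complexes is unproven. Add variants if the interval is inconclusive. If both builders are clearly similar and poor, keep the cheaper one and change the score.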